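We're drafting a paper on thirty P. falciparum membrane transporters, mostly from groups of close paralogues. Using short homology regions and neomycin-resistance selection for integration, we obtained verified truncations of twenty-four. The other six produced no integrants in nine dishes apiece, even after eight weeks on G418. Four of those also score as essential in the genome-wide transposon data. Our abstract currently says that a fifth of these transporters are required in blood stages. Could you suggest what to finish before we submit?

Something like a sixth of dispensable genes can resist this kind of disruption, even with repeated selection, because construct and locus problems recur across dishes. Thirty targets could thus give five failures without any being essential. The rate is poorly established, so check it against known dispensable targets in your hands.

Most importantly, remove "a fifth" from the abstract and mark all six "Undetermined (no integrants recovered)". Paralogues often cover for one another, which makes technical failure a strong explanation. Transposon scores can wrongly flag dispensable genes, so present them separately as predictions.

Next, check whether anyone has a verified knockout of these six. For those unresolved, flox a region needed for transport and excise it with DiCre. Verify the deletion by PCR, check protein loss if you can, and track about four cycles against mock treatment. If proliferation stops, ideally in independent clones, call the gene essential. If it continues, report it as dispensable in vitro and give its growth.

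If you submit now, report twenty-four dispensable in vitro and six undetermined.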